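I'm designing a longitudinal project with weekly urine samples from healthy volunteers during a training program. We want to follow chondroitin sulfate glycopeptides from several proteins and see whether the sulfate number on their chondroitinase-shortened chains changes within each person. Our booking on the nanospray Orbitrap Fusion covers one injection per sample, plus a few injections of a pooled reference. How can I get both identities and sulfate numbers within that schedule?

Run the whole series in positive mode, taking identities from HCD and sulfate numbers from intact precursors. You might expect to need a second injection in negative mode, but trimmed glycopeptides of 6 to 18 sugars mostly keep their sulfates through this source. It is HCD that removes them extensively, so fragment-based counts would be too low.

Prepare every sample alike. After trypsin, strong anion exchange and desalting, treat with 10 mU chondroitinase ABC in 50 μl of 55 mM ammonium acetate at pH 8.0. Use three hours if hexasaccharides will do, or 30 seconds to retain longer chains.

Separate on C18 with 0.2% formic acid and a 1.8 kV spray. Set survey scans to m/z 600–2000 and 120,000 resolution. Select charges 2+ through 7+ for HCD at 30% and 40%, read at 30,000 resolution.

Define the serine modification, and its neutral loss, as 993.2809 + 379.1115k + 79.9568s Da, where k is the number of disaccharides added to the hexasaccharide. Permit up to two sulfates (s) when k is zero and up to k + 3 thereafter. Search at 5 ppm for precursors and 20 ppm for fragments, handling anything longer than 12 sugars manually. A valid hit needs m/z 362.11 and 214.09, three b/y ions, and either linker ions or bare peptide.

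Record s from the composition that fits the precursor within 10 ppm. Remove one when a fragment at peptide + 212.0086 Da shows phosphate on xylose. Sulfate there would add 211.9991 Da.

Inject the pool first, because without a source check you could claim only minimum counts. Superimpose the chromatograms of precursor pairs 79.9568 Da apart. If the lighter partner is slight or has its own retention time, proceed. Otherwise, repeat the pool with a softer source. A smaller share means you should adopt those settings, and a steady share points to a real glycoform.

Then fix the settings for the entire series and compare each person's precursor compositions from week to week.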